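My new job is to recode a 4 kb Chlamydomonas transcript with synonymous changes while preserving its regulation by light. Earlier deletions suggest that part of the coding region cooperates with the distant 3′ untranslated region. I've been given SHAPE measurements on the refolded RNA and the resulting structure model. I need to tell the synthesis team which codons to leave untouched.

If I protect only this model's helices, I could erase the regulatory contact. SHAPE captures the majority conformation in the tube, where a fleeting or protein-dependent pairing may be open. Resampling or tweaking parameters may not bring it back. I'll also fold the full sequence without SHAPE, with no distance limit in either run, and provisionally freeze codons in the likeliest long-range helices from each. Reactive strands and local alternatives won't count against the unrestrained candidates. I can't tell how many are real, so I'll check by compensatory mutation before finalizing the design.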